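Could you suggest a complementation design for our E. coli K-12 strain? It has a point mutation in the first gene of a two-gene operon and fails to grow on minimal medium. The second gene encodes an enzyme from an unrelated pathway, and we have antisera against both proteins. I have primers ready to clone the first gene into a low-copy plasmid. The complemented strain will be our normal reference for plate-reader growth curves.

Clone both genes, intact and in their natural order. They share a message, so your mutation could lower the second enzyme through RNA stability or translation, however unrelated its job. The first gene alone might restore colonies yet leave a slow-growing reference.

Run replicate blots for the second enzyme in the parent, mutant and complemented strains. Divide each band by its loading control, then by the parent's ratio. Look for a value near 1 and growth matching the parent carrying empty vector. Use the single gene only if the mutation demonstrably spares its neighbor.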